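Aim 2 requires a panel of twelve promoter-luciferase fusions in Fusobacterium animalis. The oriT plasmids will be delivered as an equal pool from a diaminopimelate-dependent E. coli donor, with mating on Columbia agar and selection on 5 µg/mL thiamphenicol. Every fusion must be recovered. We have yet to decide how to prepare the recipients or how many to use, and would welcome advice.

Reviewer's comment: The undecided step controls the number of independent transfers, and this aim fails if any member of the set is missed. Where transfer is infrequent, people tend to reach for a pretreatment familiar from another species. Yet bacteria differ in which stress helps, so familiarity is a poor guide.

The tempting choice here would be 42°C for 15 minutes, which offers no significant improvement in the F. animalis strain for which there is evidence. You would probably stay at 10^-8 to 10^-7 transconjugants per recipient, and a mating of 10^8 cells would give ten at best, leaving promoters out of the panel.

Please specify ethanol. Wash the recipients in antibiotic-free medium, expose them to 12% (vol/vol) for 15 minutes, and wash again before adding donor. The gain is about fourfold in that strain and remains unexplained, so verify it in yours with replicate split cultures, comparing total colonies as well as efficiency. Twelve constructs call for about 66 independent transconjugants for 95% coverage odds, or 0.7 to 7 billion untreated recipients. Budget ten billion until the benefit is confirmed, and genotype colonies until all twelve are found.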